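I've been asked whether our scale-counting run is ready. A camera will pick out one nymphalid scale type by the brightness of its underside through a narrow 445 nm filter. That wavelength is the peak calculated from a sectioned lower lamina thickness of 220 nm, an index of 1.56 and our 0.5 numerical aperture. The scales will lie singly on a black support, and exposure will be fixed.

Stacking could distort the colours, but these scales won't overlap.

What bothers me is that a narrow detection window has been placed by theory alone. A simplified model may get a response's shape right while missing its position, and a detector fixed at that position gives no sign that the maximum is elsewhere.

Our filter could thus be sitting on the flank of the peak. The wanted scales would look dim, thinner ones might outshine them, and we would count the wrong population.

Lamina peaks and troughs can turn up 40–80 nm to the red of the calculation, equivalent to an extra 20–25 nm of thickness. Nobody knows why, and tilt and metal coating don't supply the answer. Our peak could therefore be at about 485–525 nm. Other labs' results are mixed, so I won't simply order a 505 nm filter.

The run must wait for a calibration. I'll pair sections with full underside spectra over several thicknesses, fit a wavelength offset and test it on fresh specimens. Then I'll choose the filter from the confirmed peak.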